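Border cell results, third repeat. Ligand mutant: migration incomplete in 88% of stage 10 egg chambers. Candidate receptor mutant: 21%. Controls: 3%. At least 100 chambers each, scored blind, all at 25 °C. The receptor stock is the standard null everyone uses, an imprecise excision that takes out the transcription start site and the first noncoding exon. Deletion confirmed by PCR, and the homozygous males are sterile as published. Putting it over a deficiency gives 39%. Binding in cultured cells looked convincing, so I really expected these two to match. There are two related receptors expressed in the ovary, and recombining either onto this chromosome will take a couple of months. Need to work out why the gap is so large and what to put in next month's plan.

My best bet is that the receptor allele isn't null in the ovary. A null should look about the same over a deficiency, yet yours goes from 21% to 39%. The deletion leaves the coding sequence intact, so another promoter could supply border cells, and male sterility only shows loss of a function needed in males.

The possibilities, in order, are:

1. Residual receptor is being made, and a little can hide most of the phenotype. Blot mutant and wild-type ovaries with an antibody that detects all isoforms, and stain to see whether it is in border cells. RT-qPCR across coding exons, 5′ RACE and in situ hybridisation can trace remaining transcript, but RNA levels won't settle whether protein is made.
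2. Background explains the difference. The deficiency could remove an enhancing gene, or the old stock could carry suppressors. Test a second deficiency with different breakpoints, including deficiency/+ controls.
3. The related receptors compensate. This could still explain part of the gap to 88%. You can try each RNAi with slbo-GAL4 or c306-GAL4, but enhancement of a partial receptor loss won't establish redundancy.

Next month, do the protein check first, set up the deficiency crosses and start a CRISPR deletion of coding sequence shared by all isoforms, since that will take two to three months. Verify protein loss in the new line, then score it alongside the old allele, ligand mutant and controls, including distance migrated to compare severity. If it approaches 88% and a rescue or second null confirms that, you need no second receptor to explain the gap. If it stays clearly milder, build the doubles using that allele, rather than spend two months recombining onto a doubtful one.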